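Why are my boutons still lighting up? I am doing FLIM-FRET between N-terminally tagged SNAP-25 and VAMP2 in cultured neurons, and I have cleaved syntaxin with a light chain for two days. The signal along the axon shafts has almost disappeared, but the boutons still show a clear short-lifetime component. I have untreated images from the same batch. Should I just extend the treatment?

Probably not, because hotspots are expected even after thorough cleavage. Silencing clears post-fusion cis complexes, which explains your empty shafts, but SNAP-25 and VAMP2 remain roughly 15% bound in boutons. They probably form binary complexes promoted by the active zone, although this is an inference. In your untreated images, subtract each adjacent shaft's bound fraction from its bouton's. At matched acceptor expression, silenced boutons should sit near that difference or slightly higher. Confirm syntaxin loss by immunostaining, and do not read the remaining FRET as release readiness.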